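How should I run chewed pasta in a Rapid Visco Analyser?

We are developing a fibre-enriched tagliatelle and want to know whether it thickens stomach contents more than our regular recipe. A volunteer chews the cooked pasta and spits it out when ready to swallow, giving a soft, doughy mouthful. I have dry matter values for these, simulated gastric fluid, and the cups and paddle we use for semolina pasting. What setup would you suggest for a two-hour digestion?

Best answer: Fit three thin vertical baffles to the cup wall and keep your standard paddle. Use plastic strips measuring 1 × 1 × 50 mm, set 120° apart, which leave about 1 mm of clearance.

Unlike a semolina slurry, a doughy mouthful is a single lump in thin liquid. In a smooth cup it can simply travel with the paddle, so the reading poorly represents the digest. The strips give it something stationary to break against.

Confirm that the paddle spins freely and the strips stay attached in warm acid. Bring a portion containing 3.1 g of dry matter to 25% solids with water, then dilute 1:1 with gastric fluid, including pepsin and acid for pH 3. Record every second at 120 rpm and 37 °C.

Compare recipes by their final baseline viscosity, treating it as relative because baffles change the calibrated geometry. Keep the brief spikes too, as they probably mark fragments catching and give a qualitative record of disintegration.

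These settings are unproven for pasta, so inspect a pilot for a riding lump and wet-sieve the neutralised digest.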